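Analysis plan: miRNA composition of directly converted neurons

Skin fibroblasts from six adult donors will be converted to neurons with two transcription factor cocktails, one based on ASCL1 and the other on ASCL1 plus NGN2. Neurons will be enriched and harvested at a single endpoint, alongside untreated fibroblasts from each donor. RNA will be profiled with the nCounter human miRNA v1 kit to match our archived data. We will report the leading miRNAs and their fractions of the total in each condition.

The main safeguard will be to measure miR-124 by qPCR in every sample. The v1 kit can miss it even when it dominates induced neurons. Leaving out a fraction f multiplies all other shares by 1/(1 − f), so unequal miR-124 levels could create or hide differences between cocktails. Validation restricted to high or changing counts would overlook this.

1. Before profiling, we will list the miRNAs expected in fibroblasts and neurons and set aside an aliquot of each RNA.

2. We will check that list against the probe list and unfiltered counts. Expected species that are absent or near background will join miR-124 as qPCR targets.

3. We will select at least two anchors, meaning miRNAs quantifiable on both platforms, plus a few other detected miRNAs. Anchors may vary between conditions but must be well above background wherever used.

4. Counts will be normalized to the positive controls. We will run qPCR on the reserved aliquots and confirm that fold changes of detected miRNAs agree, using ΔΔCq with 5S rRNA.

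5. For every donor and condition, each anchor will provide an estimate for a missed target, equal to anchor counts × 2^(anchor Cq − target Cq).

6. The average estimate will replace the failed reading, and all totals, shares and ranks will be recalculated. Every figure will identify it as qPCR-derived. Readings will stand where the panel tracks the target or qPCR confirms scarcity.

7. We will report the spread between anchors and repeat the ranking with each alone.

Shares will be presented as approximate. The conversion assumes similar reverse-transcription efficiencies, near-doubling per cycle and representative anchor probes, which matching fold changes cannot fully verify. If exact percentages become necessary, we will calibrate targets and anchors against synthetic standards. Because evidence for the miR-124 gap is sparse and its cause is unknown, we will also run synthetic miR-124 on the panel.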